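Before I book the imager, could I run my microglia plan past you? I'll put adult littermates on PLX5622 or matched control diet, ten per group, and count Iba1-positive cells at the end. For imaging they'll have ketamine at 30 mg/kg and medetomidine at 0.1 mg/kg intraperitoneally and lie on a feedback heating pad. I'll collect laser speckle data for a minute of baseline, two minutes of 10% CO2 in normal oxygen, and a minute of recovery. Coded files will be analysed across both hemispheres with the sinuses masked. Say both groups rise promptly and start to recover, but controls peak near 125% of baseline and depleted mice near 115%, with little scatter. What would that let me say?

Let's put the two rises on the board: 25% in controls and 15% in depleted mice, so the response is about 40% smaller. Each mouse is divided by its own baseline, which largely cancels fixed differences in illumination and skull optics. We then need to ask what might not cancel.

We can start with medetomidine. It constricts vessels, slows the heart and can blunt CO2 reactivity, so it probably helps set the size of both responses. To create the gap, though, it must act differently in the two groups. That is possible, because PLX5622 may alter drug clearance or sedative sensitivity. But we would need a substantial, consistent difference, and lighter alpha-2 sedation in treated mice would tend to restore reactivity. Prompt, tightly grouped responses also argue against unstable sedation. We should fix the interval from injection to imaging and record breathing and heart rate, with blood gases and pressure in a subset.

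Next comes the denominator. If both groups reached the same absolute peak, a resting flow about 9% higher in depleted mice would give these numbers, since 125 divided by 115 is roughly 1.09. We would still have reduced relative reactivity, but we should inspect the raw baseline flow indices and avoid claiming a lower absolute peak flow.

Finally, the diet changes more than microglia. CSF1R inhibition also depletes perivascular and meningeal macrophages, and Iba1 counts alone won't tell us which loss matters. That limits the cellular attribution without undermining the comparison.

So we can book the imager. With depletion confirmed, we could say that PLX5622 treatment reduces the cortical flow response to hypercapnia by about 40% under this sedation, while leaving a prompt, reversible response in place. That supports a microglial contribution to CO2 reactivity, with a more selective manipulation needed to assign it to microglia alone.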